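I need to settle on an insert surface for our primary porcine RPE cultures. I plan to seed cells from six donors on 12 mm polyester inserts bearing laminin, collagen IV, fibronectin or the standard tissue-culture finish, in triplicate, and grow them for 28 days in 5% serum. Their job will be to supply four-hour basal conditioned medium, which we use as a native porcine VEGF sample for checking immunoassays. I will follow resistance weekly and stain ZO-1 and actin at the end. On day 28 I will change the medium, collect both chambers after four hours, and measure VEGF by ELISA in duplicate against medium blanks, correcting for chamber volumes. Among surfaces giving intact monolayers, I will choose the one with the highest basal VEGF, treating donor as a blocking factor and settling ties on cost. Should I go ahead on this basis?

What I need from these cultures is enough native VEGF in the basal medium, so the first question is whether four hours will provide it. Mature RPE secretes VEGF steadily and mostly basally. Even a few nanograms per insert per day would give a few hundred picograms per millilitre in about 1.5 mL, comfortably within a typical ELISA range. The antibodies must also recognise the pig protein, but we already use this material to check immunoassays, so I have little reason to fear a blind assay.

A coating could retain some VEGF, fibronectin especially, or slow its passage through the membrane. Surfaces could also differ in cell number. Either would mislead me if I were making claims about secretion per cell, but I am choosing on what I can collect, and that is exactly what I will measure. Any contribution from the 5% serum is covered by the medium blanks, and the volume correction handles the unequal chambers.

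A leaky layer could let apical VEGF into the basal chamber, and stressed cells could secrete more than healthy ones. Resistance, ZO-1 and actin should exclude badly formed layers, and VEGF from a mildly stressed but intact culture is still native porcine VEGF. Donors will probably differ more than surfaces do, which blocking handles because every donor appears on all four. I might miss a small difference with six donors, but then I would take the cheaper surface and lose very little yield.

I will go ahead as planned, choosing the highest basal VEGF among intact monolayers and letting cost settle ties, even if that leaves me with the plain tissue-culture finish.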